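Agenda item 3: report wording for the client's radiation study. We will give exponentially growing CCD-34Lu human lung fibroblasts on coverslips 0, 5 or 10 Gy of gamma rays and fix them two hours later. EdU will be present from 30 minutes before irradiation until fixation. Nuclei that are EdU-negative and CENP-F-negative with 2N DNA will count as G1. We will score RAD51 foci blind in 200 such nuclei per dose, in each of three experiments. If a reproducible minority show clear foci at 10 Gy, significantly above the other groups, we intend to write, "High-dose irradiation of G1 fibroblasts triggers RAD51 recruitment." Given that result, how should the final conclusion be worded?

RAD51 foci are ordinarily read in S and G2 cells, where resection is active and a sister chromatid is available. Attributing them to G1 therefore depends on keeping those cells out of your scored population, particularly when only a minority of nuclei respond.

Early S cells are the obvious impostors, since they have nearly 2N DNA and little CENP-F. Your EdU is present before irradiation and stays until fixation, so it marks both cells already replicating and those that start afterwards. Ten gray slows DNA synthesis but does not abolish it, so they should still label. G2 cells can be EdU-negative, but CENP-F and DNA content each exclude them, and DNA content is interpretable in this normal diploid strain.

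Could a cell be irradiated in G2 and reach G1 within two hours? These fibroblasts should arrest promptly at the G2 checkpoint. But how many would have to escape to produce your result? Cells in very late G2 or mitosis may be past the point of arrest, and each yields two daughters. If just 1% of the culture divided and about 60% were in G1, those daughters would make up roughly 3% of your gate, or six nuclei in 200. They finished replication before EdU arrived, have 2N DNA and lose CENP-F after division, so they pass every criterion while carrying breaks made before G1.

Blinding and replication cannot separate them from cells irradiated in G1, and the unirradiated daughters have no radiation damage to inherit. How many really get through after 10 Gy cannot be calculated from this design. You would find out whether they explain the foci by keeping nocodazole on a parallel culture from an hour before irradiation until fixation.

Write: "Two hours after 10 Gy, RAD51 foci were present in a minority of cells that were in G1 at fixation; these may have been irradiated in G2/M and then divided." Claim a G1 response only if the foci persist with division blocked.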